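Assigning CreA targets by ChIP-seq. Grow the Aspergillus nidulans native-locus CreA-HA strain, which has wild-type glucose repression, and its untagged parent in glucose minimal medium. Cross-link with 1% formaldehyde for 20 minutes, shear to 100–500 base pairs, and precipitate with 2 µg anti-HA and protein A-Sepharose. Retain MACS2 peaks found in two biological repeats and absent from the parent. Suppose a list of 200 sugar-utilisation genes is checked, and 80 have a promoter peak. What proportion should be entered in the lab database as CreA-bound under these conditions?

Enter 40%, or 80 of the 200 sugar-utilisation genes, as having a CreA-bound promoter in glucose minimal medium.

The assignment depends on an HA tag and an anti-HA antibody, so it is reasonable to ask whether the peaks reflect those reagents more than CreA itself. For that to change the figure appreciably, either the tag would have to alter where CreA binds, or the antibody would have to recover many promoters independently of CreA. The design addresses both. HA is a small epitope, the fusion is expressed from the native locus, and the strain retains wild-type glucose repression, which requires CreA to find and act on its target promoters. Any chromatin recovered through antibody cross-reaction or sticking to protein A-Sepharose should also appear in the untagged parent, and those peaks have been removed. Requiring a peak in both biological repeats further excludes sporadic enrichment. A different tag might move a few weak sites across the calling threshold, but there is no reason here to discount the count or repeat the experiment with another one.

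Record the 80 genes individually with their peak coordinates and the promoter window used. Mark the remaining 120 as having no promoter peak detected under these conditions. The field describes binding, so it needs no accompanying expression data.

The database record should read: "CreA-bound promoters: 80/200 listed sugar-utilisation genes (40%). Aspergillus nidulans, native-locus CreA-HA, glucose minimal medium. Anti-HA ChIP-seq, with MACS2 peaks present in two biological repeats and absent from the untagged parent."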